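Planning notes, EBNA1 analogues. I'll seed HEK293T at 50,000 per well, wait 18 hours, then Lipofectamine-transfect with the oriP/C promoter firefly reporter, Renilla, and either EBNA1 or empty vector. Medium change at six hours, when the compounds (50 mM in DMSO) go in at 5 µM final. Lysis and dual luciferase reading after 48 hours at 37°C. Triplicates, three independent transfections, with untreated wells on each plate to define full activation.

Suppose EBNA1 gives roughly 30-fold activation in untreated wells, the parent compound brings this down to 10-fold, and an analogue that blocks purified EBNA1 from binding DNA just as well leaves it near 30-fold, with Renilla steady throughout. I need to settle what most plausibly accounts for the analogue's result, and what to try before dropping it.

Most plausibly, too little intact, free analogue reaches EBNA1 in the nucleus. Poor permeability is the first suspect, followed by efflux, binding to serum proteins, precipitation, or breakdown during the 48 hours. Equal activity against purified protein says it can act on the target, but that assay tests none of these cellular obstacles. The parent's threefold reduction shows that the reporter can register inhibition, and steady Renilla argues against toxicity or uneven transfection.

Could the DMSO be shifting activation, given that my reference wells are untreated? Going from 50 mM to 5 µM is a 10,000-fold dilution, leaving 0.01% DMSO, far below the several tenths of a percent where effects on these cells usually become a concern. Both compounds also bring the same amount, so solvent cannot explain the gap between them.

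Before dropping the analogue, I'll titrate it beside the parent from about 1 to 50 µM, watching for precipitate and falling Renilla. Inhibition at higher doses would fit inadequate exposure. I'll also measure both compounds by LC-MS in medium and washed cells at roughly 2, 24 and 48 hours. If the analogue disappears from the medium, I'll try redosing. If it persists but stays out of the cells, I'll try reduced serum or an efflux inhibitor, then a less polar derivative or prodrug. Only if it accumulates intact and still does nothing will I set it aside.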